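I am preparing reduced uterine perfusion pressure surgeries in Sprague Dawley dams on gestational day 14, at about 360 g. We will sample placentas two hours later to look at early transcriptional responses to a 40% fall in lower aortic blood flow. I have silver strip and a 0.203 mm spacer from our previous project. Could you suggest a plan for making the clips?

Start with a gap near 0.43 mm, because your 0.203 mm spacer makes a nearly occlusive clip. Even 0.23 mm removes roughly 85% of aortic flow on placement, despite the model's familiar 40% label.

The wider size rests on older calibration, so make 0.38 and 0.48 mm clips too. In steadily anesthetized pilot dams, record with a transit-time probe below the clip site for ten minutes before clipping and five afterward. Calculate percentage reduction as 100 × (1 − flow after / flow before), adjust in small steps, and confirm that the restriction holds at two hours.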